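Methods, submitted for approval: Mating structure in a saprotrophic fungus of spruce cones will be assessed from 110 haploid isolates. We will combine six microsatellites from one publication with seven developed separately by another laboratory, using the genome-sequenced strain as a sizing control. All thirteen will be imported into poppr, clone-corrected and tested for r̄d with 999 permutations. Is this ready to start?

Colleague's comments: Two independently compiled lists are being merged here. Such lists can hold the same item under different names, and an item compared with itself looks like a strong relationship.

Both laboratories may have put primers around the same repeat. Those markers would be co-inherited but permuted separately, biasing r̄d upward and suggesting clonality where mating is random.

I can't say that they did, but overlap occurs even within a single panel: *Lecanosticta acicola* has MD11 inside MD1, and MD6 overlapping MD10. Please add one step before starting. Locate all thirteen primer pairs in your control strain's genome, and reduce each nested, overlapping or adjacent group to its most dependable marker. Use that set for genotype assignment, then clone correction, then the test.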